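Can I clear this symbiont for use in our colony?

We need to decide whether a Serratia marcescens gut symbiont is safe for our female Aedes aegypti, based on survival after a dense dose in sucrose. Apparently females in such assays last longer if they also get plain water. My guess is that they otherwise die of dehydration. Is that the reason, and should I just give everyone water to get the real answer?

Dehydration could be the reason, but so could swallowing fewer bacteria when there is a second drink. Neither has been demonstrated.

Water does extend survival, much more with some strains than others, so it can make a strain look safe that otherwise kills. Nobody has shown that the result with water is the more accurate one.

Test your symbiont, a virulent reference and sterile sucrose, each with and without a water wick, and report the outcomes separately. If symbiont-fed females die earlier than their matching controls under either arrangement, withhold clearance at that dose.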